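When two copies of a plant MYB transcription factor bind 0–1 bp apart in everted (outward-facing) orientation, one half-site can prefer entirely different bases from the monomer. Counting pairs of consensus matches in DAP-seq peaks then misses a real dimer site. It can be the commonest one, present in about a tenth of top peaks, as often as the monomer motif. Learn full-length dimer matrices before calling tight arrangements absent.

At such sites, expect no enrichment from paired consensus strings and strong enrichment from learned matrices. This isn't a like-for-like comparison, because the matrices are also protein-specific and tolerate mismatches, which may explain part of their advantage.

The missed site is established for Arabidopsis AtMYB2 in vitro, and its altered half contributes to reporter activity in protoplasts overexpressing the protein. Counting remains appropriate where both halves resemble the monomer, as in this protein's everted sites with 7–10 bp gaps. Some related MYBs also have altered halves, though most lack these particular tight sites. Check before relying on consensus counts at tight spacings in other proteins or families.

If you have only peaks, align and orient their monomer matches and look for non-consensus words enriched where a tight partner would sit, relative to matches outside peaks. If a word recurs, the first thing to try is building a matrix from those sites and continuing from step 2 on reserved peaks kept out of that search.

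1. Run high-throughput SELEX with full-length protein and 101-bp random inserts. Build matrices from enriched seeds and their single-mismatch neighbors, allowing several per arrangement and forcing neither half to match the monomer.

2. Scan real and shuffled peaks with each matrix, starting at p = 0.00001. Divide real hits by shuffled hits to get enrichment.

3. Change the informative bases in the matrix's altered half and rescan. Expect matches to fall severalfold. If they barely change, the normal half may explain the enrichment.

4. Score bound and unbound 200-bp genomic windows by their best match. Compare the area under the precision–recall curve for monomers alone and with each dimer added. A gain supports an altered motif, though accuracy stays low. Widely spaced dimers can bind strongly yet add little.

5. If you borrow another protein's matrix, simulate selection using only your protein's own looser motif. If that reproduces the enrichment, motif overlap is enough to explain it.

6. Confirm dimer binding by gel shift across protein concentrations, comparing intact, mutated-half and single-site probes.

By default, use consensus counts for wide spacings and SELEX-derived matrices for tight ones. Until you have those matrices, report tight spacings without enrichment as unresolved.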